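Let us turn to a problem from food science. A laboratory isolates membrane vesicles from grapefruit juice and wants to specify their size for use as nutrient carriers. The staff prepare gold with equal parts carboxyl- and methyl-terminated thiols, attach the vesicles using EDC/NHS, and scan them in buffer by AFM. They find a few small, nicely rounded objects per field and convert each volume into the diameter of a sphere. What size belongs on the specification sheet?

The words that should catch your ear are "a few small." On a half-methyl surface, hydrophobic contact and direct amide anchoring probably pull membranes flat. Vesicles may burst, or only some may stick, and the calculated diameter can fall by about half. Roundness is no reassurance, since fragments look round too. Converting volume to diameter allows for squashing, but it cannot count what has gone.

So change the surface. You might expect polylysine to spread vesicles further, yet with glutaraldehyde it tends to capture more and keep them taller. Treat fresh mica with 0.01% poly-L-lysine, 0.2% glutaraldehyde and finally vesicles in amine-free buffer, giving each 30 minutes and a PBS rinse. Scan in PBS that day. For about 100 particles, take height H and tip-corrected diameter D, and compute (D²H)^(1/3). Plot H/D against the result, where a downward slope means bigger vesicles flatten more.

This advice rests on limited exosome evidence, so examine the same juice preparation by electron microscopy. Write your specification from the surface that agrees better with it.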